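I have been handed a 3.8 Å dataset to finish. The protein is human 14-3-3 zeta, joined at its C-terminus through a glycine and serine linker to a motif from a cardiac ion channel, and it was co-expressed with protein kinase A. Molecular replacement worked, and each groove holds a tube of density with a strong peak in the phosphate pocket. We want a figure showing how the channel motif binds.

Copying a known complex would assume the answer. The kinase can apparently phosphorylate a linker serine just before the motif's arginines, and that stretch can bind backwards, looking much the same at this resolution. So I will trace from each nearby subunit's conserved C-terminal tryptophan, symmetry mates included, and count residues to the phosphate. A continuous path too short for the intended serine implicates the linker. I will refine every feasible candidate identically in both directions and compare omit density. Evidence for reversal is thin, so I would test it with a linker lacking serine and threonine.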